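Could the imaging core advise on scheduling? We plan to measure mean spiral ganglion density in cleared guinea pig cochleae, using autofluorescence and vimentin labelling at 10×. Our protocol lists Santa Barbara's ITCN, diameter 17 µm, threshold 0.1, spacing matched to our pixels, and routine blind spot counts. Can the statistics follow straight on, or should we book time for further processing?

An automated total depends on how weak a signal the program accepts, and copies sharing a name can differ in this. ITCN from the official ImageJ website reportedly has no threshold control and runs at 0.0. It returns roughly 1.6 times a person's count, probably by including dim peaks, so its output needs recounting or multiplying by about 0.63 for a whole-cochlea estimate.

Your protocol, though, uses the Santa Barbara version at 0.1, which agrees closely with hand counting for this species, labelling and objective. Applying the factor would make your densities too low. Book the statistics directly after counting, and use the counts as they stand.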